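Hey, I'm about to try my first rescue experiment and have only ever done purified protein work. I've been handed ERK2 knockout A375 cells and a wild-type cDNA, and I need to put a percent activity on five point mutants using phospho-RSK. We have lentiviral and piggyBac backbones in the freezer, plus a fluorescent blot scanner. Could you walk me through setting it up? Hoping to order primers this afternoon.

I'd make stable lentiviral pools, using untagged ERK2 and a modest promoter such as PGK. PiggyBac is better if you lack lentiviral approval. You need eight constructs: empty vector, wild type, your five mutants and kinase-dead K54R (human numbering).

Today, design back-to-back mutagenesis primers in NEBaseChanger, plus cloning primers for your backbone. Check the cDNA's species and the knockout guide first. If the cells still express Cas9, silently disrupt the guide's target in your cDNA.

While cloning, compare phospho-RSK in parental and knockout cells, because ERK1 can mask ERK2 loss. If the difference is small, use ERK1 siRNA throughout. A375 cells carry BRAF V600E, so need no stimulation.

Infect about 30% of cells for mostly single copies, then select (typically 1 µg/mL puromycin, if that's your marker) until uninfected controls die. Assay early, since excess ERK2 harms these cells. Lyse at 70% confluence with protease and phosphatase inhibitors, and load about 20 µg, checking linearity with a dilution series. Probe phospho-RSK (Thr359/Ser363) and total RSK in separate channels, and check ERK2 against parental levels.

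Using phospho/total ratios, percent activity is 100 × (mutant − K54R)/(wild type − K54R), with controls on every blot and three independent transductions. Even inactive ERK2 may compete with ERK1 for MEK and RSK, so a vector zero could subtract too much background. To check, blot total and phospho-ERK1 in every line and report vector separately. If vector matches K54R, either works as zero. Compare poorly expressed mutants with vector instead. Report ERK2 expression alongside rather than dividing by it, as the cellular response can saturate.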